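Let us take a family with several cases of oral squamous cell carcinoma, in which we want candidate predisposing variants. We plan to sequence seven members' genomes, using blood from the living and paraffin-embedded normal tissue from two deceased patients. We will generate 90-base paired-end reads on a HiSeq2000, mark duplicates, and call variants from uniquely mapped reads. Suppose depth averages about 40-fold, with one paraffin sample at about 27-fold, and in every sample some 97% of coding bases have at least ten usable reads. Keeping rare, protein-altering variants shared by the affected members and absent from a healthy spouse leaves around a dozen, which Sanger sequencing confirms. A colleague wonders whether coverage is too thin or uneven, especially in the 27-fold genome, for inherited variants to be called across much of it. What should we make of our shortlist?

Let's start with what we need from the reads. An inherited heterozygous variant should appear in about half of them, so at 27-fold we expect 13 or 14 supporting reads, which is ample. Even at exactly ten reads, we see at least three variant reads about 95% of the time. An average could hide unevenness, but we have measured that directly: 97% of coding bases reach ten usable reads in every sample, after duplicates and ambiguous mappings are excluded. Our colleague's concern would need large gaps in the sequence we are searching, and those are not there.

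Now, do the remaining gaps cancel between relatives? They don't entirely, because requiring a variant in every patient means that one missed call can remove it. With four patients, for example, wholly separate gaps would leave about 12% of coding bases thinly covered in someone. But difficult GC-rich and repetitive regions largely coincide between samples, so the real figure is probably several percent. That could cost us an occasional candidate without undermining those we found.

The other difference is paraffin versus blood. Fixation fragments DNA and produces spurious C-to-T changes, but these are scattered and usually affect few reads. To reach our list, an artefact would have to match a variant in the other patients and then survive Sanger sequencing, which is very unlikely.

So we should accept the dozen as real, shared candidates from a search covering nearly all the coding sequence, with no need to resequence the 27-fold genome. We can cheaply revisit sites where a patient was uncalled because of low depth. Relatives share many harmless rare variants, and this filter does not address regulatory or most structural changes, so causation remains open. Our next steps are segregation in more relatives, population frequency and gene function checks, and a search for second hits in the tumours.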